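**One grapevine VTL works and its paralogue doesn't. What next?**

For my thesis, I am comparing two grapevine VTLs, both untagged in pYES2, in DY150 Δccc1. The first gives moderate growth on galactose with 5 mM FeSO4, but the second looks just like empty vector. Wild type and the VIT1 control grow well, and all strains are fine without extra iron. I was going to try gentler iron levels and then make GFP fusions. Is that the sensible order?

**Best answer:** Your mutant is in the DY150 background, and that means you can go straight ahead. Had the negative come from BY4741, I would have told you to retest in DY150 first, since VTL rescue can disappear in BY4741. You are already using the recommended host, and your first paralogue shows that it reveals moderate VTL activity in your hands.

Begin with the iron, as that needs no cloning. Make uracil-dropout synthetic galactose plates covering several concentrations below 5 mM FeSO4, and keep one at 5 mM and one with none added. Match the culture densities, dilute in fivefold steps and spot both paralogues on each plate. Alongside them, include the mutant with VIT1, the mutant with empty vector and wild-type DY150 with empty vector.

Next, find the plates where the empty-vector mutant is still visibly inhibited and the positives grow. On those, ask whether the second paralogue does consistently better than empty vector. It does not have to equal its sister protein or the wild type.

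If nothing shows, make GFP fusions of both genes. Check that the tagged first paralogue still rescues, which gives you a working reference. After galactose induction, use a western blot to look for full-length protein and microscopy to see where each fusion ends up. Little protein, or protein stuck in the endoplasmic reticulum, could explain the failure without telling you anything about transport ability.

In the thesis, say that rescue by the first protein is consistent with moving iron out of the cytosol. Growth alone cannot tell you which membrane the iron crosses, whether other metals are carried or where the protein sits in grapevine. If the second stays negative, report no detectable complementation in DY150 across your iron range, together with the expression results. It might still transport iron in the vine.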